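A cell biologist would naturally assume that inhibiting the kinase AKT leaves its abundance alone. Some inhibitors, however, deplete it over many hours, by an unknown route, so that phosphorylation expressed per total AKT is overstated.

An immunologist might equally regard normal B cells as a fixed benchmark for mutants sharing their mouse. But strong competitors can suppress them, which flatters the mutants. Both errors come from an untested belief about the reference.

**Exercise.**

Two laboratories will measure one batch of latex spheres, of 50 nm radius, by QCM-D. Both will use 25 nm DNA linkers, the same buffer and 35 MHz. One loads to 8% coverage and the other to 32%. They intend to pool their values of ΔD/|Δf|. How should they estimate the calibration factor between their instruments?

**Solution.** The reference signal will differ fourfold, and the untested belief is that the numerator will too. Here |Δf| corresponds to total AKT, although it needs rescaling rather than replacing. In tethered vesicles and simulated rigid spheres, it tracks coverage while ΔD grows as about coverage^0.85. Latex probably behaves similarly, so the second laboratory would read nearly 20% lower and blame its instrument.

Such a ratio has no accessible zero-coverage value, unlike that of directly adsorbed particles. Each laboratory should zero before binding and fit log ΔD against log |Δf|. If both slopes are near 0.85, calibrate using a in ΔD = a|Δf|^0.85. Otherwise, compare ΔD at equal |Δf|.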